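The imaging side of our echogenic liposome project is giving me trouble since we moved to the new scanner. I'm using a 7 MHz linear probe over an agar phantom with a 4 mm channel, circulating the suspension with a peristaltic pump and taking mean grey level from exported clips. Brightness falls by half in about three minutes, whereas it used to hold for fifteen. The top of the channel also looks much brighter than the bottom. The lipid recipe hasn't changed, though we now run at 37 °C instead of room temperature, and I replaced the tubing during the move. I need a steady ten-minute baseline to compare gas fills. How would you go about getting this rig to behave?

My best bet is that the new scanner is destroying the gas pockets. Start at a mechanical index of 0.1 or less, taking one frame every 30 seconds. The bright top suggests shadowing, so dilute twofold until it evens out, with automatic gain off and depth gain fixed.

Using fresh suspension each time, compare continuous imaging with first and last frames only over ten minutes. If both fade, repeat with the pump off, remixing before reading, then at room temperature.

If stopping the pump helps, loosen its occlusion and replace any silicone tubing, which leaks gas, or use gravity feed. If cooling helps, equilibrate the buffer and phantom with air at 37 °C, without degassing.

Compare fills using linearised intensity, since exported grey levels are log compressed.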